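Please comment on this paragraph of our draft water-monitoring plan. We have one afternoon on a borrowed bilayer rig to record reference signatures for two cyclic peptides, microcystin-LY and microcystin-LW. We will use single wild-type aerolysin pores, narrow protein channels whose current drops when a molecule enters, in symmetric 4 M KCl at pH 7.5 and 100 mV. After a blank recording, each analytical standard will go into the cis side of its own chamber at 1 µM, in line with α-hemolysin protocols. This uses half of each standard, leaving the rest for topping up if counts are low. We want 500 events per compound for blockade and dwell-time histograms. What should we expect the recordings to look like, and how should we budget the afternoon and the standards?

The draft assumes that the likely difficulty is too few events. Its concentration comes from α-hemolysin, which has a roomy vestibule, and is suitable only if molecules arrive occasionally and leave quickly. Aerolysin is known to lack that vestibule and to have a barrel roughly a nanometre across at its tightest, so neither condition can be assumed.

Poor capture is one possibility. However, both peptides lack the arginine of microcystin-LR and should carry about two negative charges at pH 7.5, favouring approach with the trans side positive. Concentrated KCl screens that attraction, but also screens repulsion at the mouth and tends to strengthen hydrophobic binding. Insufficient signal is less plausible, since the salt provides a large current and these are bulky blockers. Passage too fast to resolve also seems unlikely for rings that barely fit.

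Slow departure is the concern that survives. A constrained, hydrophobic ring cannot thread like a linear peptide and could lodge at the entrance, held by the voltage. At 1 µM, another might arrive almost as soon as it leaves. The recording would then show long, deep blockades with little open baseline, possibly worse for the more hydrophobic LW. Few countable events would result, and topping up would aggravate the problem while consuming the reserve.

This is a substantial risk rather than a certainty, as the rates cannot be calculated from the information given. The costs are unequal, though: adding analyte takes moments, whereas removing it wastes standard and may break the bilayer. Dilution will separate events but will not shorten them. For illustration, 500 cycles take about 17 minutes at two seconds each, and over 80 minutes at ten seconds.

The paragraph should therefore specify starting each compound near 10 nM after the blank, using 0.5% of the standard, and increasing about threefold every few minutes only while the pore remains mostly open and events are sparse. Persistent blocks should be cleared by brief voltage reversal and logged as truncated dwells. Allow a third of the afternoon for pores and titration, and the remainder for recording.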